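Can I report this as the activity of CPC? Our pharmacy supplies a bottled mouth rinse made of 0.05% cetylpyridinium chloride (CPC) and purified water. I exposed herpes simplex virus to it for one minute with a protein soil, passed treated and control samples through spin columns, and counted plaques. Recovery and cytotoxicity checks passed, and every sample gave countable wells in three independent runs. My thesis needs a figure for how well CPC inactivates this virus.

Yes, the ordinary calculation gives you that figure.

A finished rinse can misrepresent its active when other ingredients interfere with it. Benzoate, for instance, can suppress CPC, so a rinse preserved with it would need comparing with plain CPC and with CPC plus benzoate. Your bottle holds only CPC and water. You have already tested the active by itself, and there is nothing to add back.

Work out each titer as plaques / (dilution × volume plated in mL), writing the dilution as a fraction, such as 0.001. For each run, take log10(control titer / treated titer), using the control that went through the same column procedure. Then report the mean and standard deviation of the three log reductions. Since your wells were countable and your checks passed, you can give an actual estimate with no "greater than" sign.

State the virus strain, soil load, temperature, one-minute contact time and final CPC concentration after mixing. The result describes CPC under those laboratory conditions, and does not tell you how long it acts in someone's mouth.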